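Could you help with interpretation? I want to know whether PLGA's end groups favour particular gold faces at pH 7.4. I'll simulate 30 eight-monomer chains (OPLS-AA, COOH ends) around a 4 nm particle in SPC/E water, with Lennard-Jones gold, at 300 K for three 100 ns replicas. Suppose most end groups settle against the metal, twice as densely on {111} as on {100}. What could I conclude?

In conventional molecular dynamics, protonation states stay as you assign them, so a COOH end remains neutral throughout, whatever pH you have in mind. PLGA's terminal acid has a pKa of roughly 3 to 4, which means that at pH 7.4 only about one exposed end in several thousand is protonated. You would be simulating the rare form.

Could that change the facial preference? It could, because the charge sits on the very group you are measuring. Neutral COOH sheds water fairly easily and can settle on Lennard-Jones gold through dispersion forces. Carboxylate is far more strongly hydrated, repels other ends and will tend to point into the water. A twofold density ratio corresponds to only about 1.7 kJ/mol at 300 K, much less than the change in hydration energy on ionisation. The preference could therefore shrink, vanish or reverse, and agreement among replicas would not reveal this.

You could conclude only that neutral acid ends favour {111} in this model, which is most relevant to strongly acidic conditions. The result would not establish either the adsorption or the preference at pH 7.4.

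Rerun with COO⁻ ends, 30 sodium counterions and your intended salt concentration. Use a polarisable gold model if possible, because plain Lennard-Jones gold omits the image attraction that a charged group feels. Then compare end-group densities per unit facet area, counting edge sites separately.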